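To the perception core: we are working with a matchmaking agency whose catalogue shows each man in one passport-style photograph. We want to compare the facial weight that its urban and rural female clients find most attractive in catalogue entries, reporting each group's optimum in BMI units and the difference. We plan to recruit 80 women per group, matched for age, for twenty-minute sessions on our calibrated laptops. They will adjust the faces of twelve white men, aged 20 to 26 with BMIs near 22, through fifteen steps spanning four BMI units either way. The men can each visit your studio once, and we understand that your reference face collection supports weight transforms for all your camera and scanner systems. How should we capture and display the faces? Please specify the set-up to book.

My first thought is ordinary frontal photography, but the scanners are available, so I should ask whether a flat image loses something that matters. A rotating 3D head shows cheek depth and fullness under the chin, and could yield a different preferred BMI. That would matter if the aim were attractiveness in person. These clients, though, choose from single passport-style photographs. Extra views would give them information the catalogue never supplies, so realism here favours the photograph.

Can I still report BMI units from a 2D transform? The reference collection supports weight transforms for the cameras, so each step can be expressed as a BMI equivalent anchored to the man's own value. Fifteen levels across eight units are about 0.57 units apart, which is fine enough when averaged over twelve faces and eighty women. Twelve adjustments also fit comfortably into twenty minutes.

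The range runs from about 18 to 26, so I wonder about choices piling up at one end. That could shrink the group difference, but nothing stated suggests that either optimum lies outside it. The single studio visit tempts me to scan as insurance, yet no planned comparison would use those scans.

Camera distance does deserve attention, because perspective changes apparent facial width. A mismatch with the catalogue could shift both optima even if the difference survived, and it costs almost nothing to avoid. I would therefore match the agency's usual shooting distance and crop.

I am confident that the set-up to book is the standard 2D portrait camera, with one evenly lit, frontal, passport-style colour photograph of each man. Apply the 2D weight transform and show the fifteen levels as an adjustable still image, one face at a time, on the calibrated laptops.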